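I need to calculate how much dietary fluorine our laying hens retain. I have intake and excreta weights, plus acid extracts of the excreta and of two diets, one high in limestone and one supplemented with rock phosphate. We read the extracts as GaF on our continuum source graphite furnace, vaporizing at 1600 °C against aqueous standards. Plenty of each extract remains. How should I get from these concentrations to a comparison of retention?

Remeasure at a lower vaporization temperature first. At 1600 °C, calcium can remove roughly a fifth of the signal, probably by forming CaF, while phosphate adds an overlapping spectrum that grows with heat. Your diets and excreta contain different proportions of both, so the errors could create a false difference in retention.

Scan a standard and each type of extract from 1000 to 1600 °C. Choose a setting just above the signal maximum, usually 1300 °C, where GaF forms efficiently and calcium interferes little. The size of these effects rests on limited evidence, so check recovery at your own mineral levels.

Dilute toward 0.1 mg/L fluoride, and read each extract with and without a 0.1 mg/L addition at equal dilution. From the integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample). Dilute further if dense phosphate structure remains, because spiking cannot correct overlap.

Convert to mg/kg using the dilution factor, extract volume and sample mass, then multiply by the feed or excreta weight. For each hen, apparent fractional retention is (fluorine eaten − fluorine excreted)/fluorine eaten.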